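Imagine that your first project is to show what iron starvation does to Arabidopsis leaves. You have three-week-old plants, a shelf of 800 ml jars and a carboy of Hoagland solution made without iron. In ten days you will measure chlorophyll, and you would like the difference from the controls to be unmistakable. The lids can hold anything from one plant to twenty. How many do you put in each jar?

Many of you will say twenty, to use up leftover iron. Choose two, giving each 400 ml, and keep manganese and zinc at full strength. Why? A root hungry for iron turns up uptake machinery that also lets in manganese and zinc, and part of the yellowing apparently comes from their accumulation. With twenty plants, each has a tenth as much available, and the leaves stay greener. Diluting both metals has a similar effect. The evidence supports the direction better than the size, so compare chlorophyll at several densities in your own jars.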